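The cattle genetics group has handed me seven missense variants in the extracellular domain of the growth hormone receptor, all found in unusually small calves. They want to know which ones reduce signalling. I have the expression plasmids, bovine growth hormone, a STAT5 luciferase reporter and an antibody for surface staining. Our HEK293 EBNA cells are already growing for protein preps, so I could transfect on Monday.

A quick run could clear a variant that really fails in the calf. Protein-production cells can give a defective receptor normal signalling and normal surface staining, perhaps because they fold it unusually well. A binding mutant would still fail, so it wouldn't warn me.

I can screen on Monday, but every pass must be repeated in liver-derived cells, preferably bovine, and an unrelated non-production line. Each host gets wild type, empty vector, benign variants, a binding mutant and, if available, a mild folding mutant. Cells that pass the folding mutant can't clear anything.

I'll keep DNA below saturation, match readout and timing, and stain in every host. After correcting for transfection, activity is (variant − empty vector)/(wild type − empty vector), judged against that host's controls. Passing in both non-production hosts means normal, failing in both means damaging, and a split means host-dependent.

Evidence for this masking is thin and comes from another receptor. Running my hosts side by side will show whether it affects this panel.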